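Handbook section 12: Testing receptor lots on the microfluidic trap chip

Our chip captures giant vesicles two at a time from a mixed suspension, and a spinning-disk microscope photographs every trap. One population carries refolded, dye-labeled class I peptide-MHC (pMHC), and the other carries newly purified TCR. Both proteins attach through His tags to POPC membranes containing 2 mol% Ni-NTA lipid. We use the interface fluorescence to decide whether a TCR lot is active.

1. **Run a pMHC-only chip first, at the working loading and flow.** This ligand can adhere to itself and concentrate between vesicles, so bright traps could otherwise pass an inactive TCR. Check TCR alone too.
2. **Run CD58 alone, then CD58 with CD2 vesicles.** These provide negative and positive references. CD58 does not share the ligand's self-binding and cannot replace step 1.
3. **Compute R = I(contact) / [I(free A) + I(free B)] from background-subtracted means.** Traps force membranes together, and overlap alone yields 1. Confirm that a lipid dye stays near 1 to exclude folds and optical effects.
4. **Add a distinct lipid dye to TCR vesicles and sort traps by pair type.** Random loading of an equal mixture puts two pMHC vesicles in about a quarter of pairs. Judge the lot on mixed pairs only.
5. **Compare means from at least three vesicle preparations, and repeat step 1 for each pMHC batch.** The effect is documented by only one laboratory and may depend on refolding, labeling or aggregation.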